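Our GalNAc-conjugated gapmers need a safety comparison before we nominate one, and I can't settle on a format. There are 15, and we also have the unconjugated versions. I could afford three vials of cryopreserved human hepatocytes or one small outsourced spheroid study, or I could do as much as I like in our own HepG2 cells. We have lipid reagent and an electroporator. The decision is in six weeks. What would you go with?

I'd buy the human hepatocytes and use HepG2 as a supporting screen. Hepatocytes take up your actual conjugates through ASGPR, whereas weak uptake in HepG2 could make them look falsely safe. Order one plateable lot now, ideally with demonstrated GalNAc uptake.

In weeks one and two, lipid-transfect all 15 unconjugated gapmers into HepG2 at 1 to 100 nM. Measure caspase 3/7 and knockdown at 24 hours and ATP at 72, alongside mock, known toxic and known benign controls. Electroporate only if the lipid itself is toxic.

Glucose lets hepatoma cells tolerate mitochondrial injury, which can mask gapmer toxicity. Also try dosing up to 2 µM without lipid for two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂ for uptake. Its predictive value is uncertain, so check that oligo-free cells in this medium stay healthy and your controls separate.

Meanwhile, use one hepatocyte vial to establish plating, uptake and control responses. Use the second for all 15 conjugates by free uptake at 0.01, 0.1, 1 and 10 µM in triplicate. Collagen-coated 384-well plates at about 10,000 to 15,000 cells per well will stretch the vial. Dose within a day of plating, before ASGPR declines, and measure knockdown on day 3, LDH and albumin on days 3 and 6, and ATP at the end. Keep the third vial to repeat the best four with fuller curves by week five.

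Nominate on the margin between knockdown and toxicity, using HepG2 to break ties if the hepatocytes all look clean. Spheroids are better for prolonged dosing of two or three finalists, but one outsourced study leaves no room for a repeat before your deadline.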